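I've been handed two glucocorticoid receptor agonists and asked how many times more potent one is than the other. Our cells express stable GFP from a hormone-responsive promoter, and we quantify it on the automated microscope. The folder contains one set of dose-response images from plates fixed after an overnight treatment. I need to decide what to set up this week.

Stable GFP piles up throughout treatment, so a slow agonist's EC50 may keep dropping after a quick one's steadies. My overnight ratio could thus depend heavily on when someone fixed the plates. I'll image broad, complete dilution series live at 8, 16 and 24 hours, divide the EC50 values at each, and compare log ratios across independent runs. For onset, I'll stain for receptor entry into the nucleus at short intervals, using each compound's 24-hour EC80. If the ratio drifts, every number I hand back gets its time. Otherwise, one covers that window.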